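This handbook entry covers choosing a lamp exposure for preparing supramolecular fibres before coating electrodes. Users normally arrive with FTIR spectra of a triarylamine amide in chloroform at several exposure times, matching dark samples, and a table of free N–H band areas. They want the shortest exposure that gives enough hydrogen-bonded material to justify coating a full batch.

1. Treat bonding calculated from irradiated N–H areas as a ceiling. A few percent of radical cations can alter several times as many molecules' spectra, apparently through mixed-valence association, so subtracting radicals fails.
2. Reject exposures whose ceiling misses your target. The others remain unproven.
3. Disregard growth near 3200 and 1566 cm⁻¹ when ranking exposures, because oxidised species absorb there. Confirm these positions for your compound.
4. Choose the shortest remaining exposure whose 3290 and 1655 cm⁻¹ bands outgrow matched dark samples, with scattering confirming assembly. Otherwise you may merely optimise oxidation.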